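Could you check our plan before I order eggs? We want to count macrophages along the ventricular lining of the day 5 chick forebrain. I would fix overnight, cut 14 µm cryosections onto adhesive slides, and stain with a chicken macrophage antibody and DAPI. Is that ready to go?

I would hold off, because your cells face an open cavity, and changing solutions can dislodge whatever merely clings to a surface. Cultured intestinal glands, for instance, can let go in magnesium-free buffer, probably because their adhesion proteins need magnesium. Your macrophages may likewise leave the lining, making it look sparsely populated.

This happens in mouse embryo cryosections, where displaced cells collect on the glass. For chick it remains a suspicion, so try the preparation that keeps mouse cells near their living numbers and positions. Embed the unopened brain, cut 500 µm vibratome slices, and cover each with fresh agarose before any staining. Label through the gel and image below the cut faces. Compare attached cells per area with matched cryosections, and switch methods if the cryosections fall short.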